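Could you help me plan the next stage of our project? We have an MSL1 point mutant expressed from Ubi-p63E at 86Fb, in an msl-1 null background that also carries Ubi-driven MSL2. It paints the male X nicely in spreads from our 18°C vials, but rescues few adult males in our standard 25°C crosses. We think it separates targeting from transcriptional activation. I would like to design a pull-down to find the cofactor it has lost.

Repeat the spreads and the rescue at a common temperature before looking for a cofactor. Your stained larvae may have had more mutant protein than the males that died. MSL1 and MSL2 co-expressed from this promoter and site can be more plentiful at 18°C, although GAL4/UAS would lead you to expect less. A weak binder could therefore coat the X in the cold and fail at 25°C, imitating a separation of function.

This behavior is known only from females of one genotype, with no established magnitude, so test your males as follows.

1. Raise mutant and intact-MSL1 controls at both temperatures, in several independent batches. Keep the copy number of both transgenes identical.
2. Score X staining and male survival in each condition. The 25°C spreads matter most, even if they are less attractive.
3. Blot male third-instar salivary glands for MSL1, MSL2 and a loading control. Add wild-type males, because the transgenes may already be overexpressed before cooling.
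4. Read the bands against twofold serial dilutions. For each batch, divide the loading-normalized signal at 18°C by that at 25°C to obtain R. An increase is supported if the confidence interval for log R lies wholly above zero.
5. Repeat the blot and rescue without the MSL2 transgene. A partner on the same promoter may add to the rise, and extra MSL2 can partly compensate for faulty MSL1.
6. If you need the cause of a rise, measure transgene RNA and test an unrelated Ubi-p63E reporter at 86Fb.

Then choose your follow-up. If the mutant loses X staining at 25°C while the control keeps it, investigate targeting, assembly or stability first. If it is present at control levels and binds normally at a temperature where males still die, the cofactor search is justified. Collect mutant and control material for the pull-down at that temperature.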